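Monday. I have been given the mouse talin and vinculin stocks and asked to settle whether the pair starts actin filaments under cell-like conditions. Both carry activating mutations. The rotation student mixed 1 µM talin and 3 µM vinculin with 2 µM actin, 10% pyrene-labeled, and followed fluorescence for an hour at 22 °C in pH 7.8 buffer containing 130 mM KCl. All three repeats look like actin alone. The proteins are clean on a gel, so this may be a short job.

I cannot call this negative yet. With cellular salt in cool, alkaline buffer, even a good complex should look idle. Its electrostatic binding is screened, and actin lacks the boost it gets from warmth and lower pH. A clean gel says little about activity.

Two conditions will sort this out. The real test combines 37 °C, pH 7.0 and 100 mM KCl, using MOPS adjusted warm and a thermometer in the cuvette. The activity control uses 20 °C, pH 7.8 and 25 mM KCl. In each I will run actin alone, talin, vinculin and both, then divide maximum slopes by the corresponding actin-only value. If the warm lag disappears, I will use less actin.

Should neither respond, I will question the stocks and check that the mutations release talin autoinhibition and both vinculin head-tail contacts. Should the warm test respond, I will climb toward 150 mM, since nothing guarantees activity at 130. Filament counts by TIRF and a repeat with profilin must come before any statement about nucleation in cells.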